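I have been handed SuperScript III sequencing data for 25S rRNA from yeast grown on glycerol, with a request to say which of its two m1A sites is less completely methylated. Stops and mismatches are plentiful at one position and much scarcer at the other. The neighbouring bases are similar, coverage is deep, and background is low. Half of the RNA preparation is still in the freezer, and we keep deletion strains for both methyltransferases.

My first impulse is to name the quieter site, but that assumes the enzyme reports both equally well. It can pass m1A and insert the correct T, leaving a read that looks unmodified. How often it does so depends on the site, even when the flanks are similar. Equally methylated positions can give very different signals, and more reads will not fix that.

So this is what I need to do.

1. I will calculate a, the fraction of reads covering the 3′ neighbour that end there, and m, the mismatch fraction among reads covering the site. The combined signal is s = a + (1 − a)m.

2. I will check that each signal disappears in the corresponding deletion strain and correct for whatever remains, since other modifications can imitate m1A.

3. For now, I will report each occupancy as between s and 100%, assuming equal recovery of stopped and read-through cDNAs. I will offer no ranking, even a tentative one. The quieter site could be the more methylated.

4. I will purify 25S rRNA from the frozen half and from both single deletions for nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of RNA equal (m1A/A) times the number of adenosines per molecule. Digestion pools the sites, but each deletion leaves just one to measure. The two values should sum to the wild-type total, allowing roughly 10% error.

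5. I will divide each s by its measured occupancy to get a detection probability, reusable only for that site under this protocol.

Could matching oligonucleotides save me the LC-MS? Their mixtures should give a roughly straight line, but its slope may not hold in native rRNA. Folding is the suspected reason, though that is unproven. The evidence for unequal detection is narrow and offers no correction factor to borrow. Step 5 will show how much it matters in our hands.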